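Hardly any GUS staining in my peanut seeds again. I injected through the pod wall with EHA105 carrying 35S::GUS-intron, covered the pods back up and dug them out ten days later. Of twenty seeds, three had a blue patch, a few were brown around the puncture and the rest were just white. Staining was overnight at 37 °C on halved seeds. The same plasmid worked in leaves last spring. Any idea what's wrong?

My best bet is that the inoculum is missing most seeds. The blue patches show the construct works, since the intron prevents bacterial expression. Inject dye into spare pods and open them immediately. If it pools in the cavity, adjust the depth or cut a small window.

Ten days may also be too late, as transient expression often peaks around days three to five. Harvest at both four and ten days, comparing young, soft seeds with fuller ones.

The browning suggests wound damage or too many bacteria, so use a finer needle and OD600 0.3 to 0.5 with 150 µM acetosyringone. Slice seeds through the puncture, vacuum in the stain with 0.1% Triton X-100, and include a positive leaf.

If that fails, vacuum infiltrate excised cotyledons and stain after three days.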